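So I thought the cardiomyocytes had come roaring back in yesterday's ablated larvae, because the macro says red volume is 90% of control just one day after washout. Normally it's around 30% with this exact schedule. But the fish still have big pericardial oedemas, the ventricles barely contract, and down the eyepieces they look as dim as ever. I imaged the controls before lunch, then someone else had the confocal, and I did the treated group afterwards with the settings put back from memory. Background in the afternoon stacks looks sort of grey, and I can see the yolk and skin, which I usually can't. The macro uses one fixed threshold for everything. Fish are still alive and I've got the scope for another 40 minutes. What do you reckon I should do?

Reimage now with the morning's exact settings. The 90% is almost certainly an artefact: grey background and visible yolk and skin suggest higher gain, laser power or offset, or a wider pinhole, so your fixed threshold is counting background as heart. The oedema, weak contraction and dim fluorescence all say the ablation worked.

Spend the first five minutes opening a morning control file in the acquisition software and using its reuse or apply settings function. Check laser power, gain, offset, pinhole, detection window, objective, zoom, scan speed, averaging, bit depth and z-step against the metadata, as not everything always reloads. A glance at an afternoon file should show what changed. Get the fish into your usual tricaine while you do this.

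Next, image two controls to confirm that they match the morning stacks, then give about 25 minutes to as many treated fish as you can, taken in no particular order. Don't turn anything up when they look dim. If the controls don't match, check for a filter or dichroic left in by the last user. If you can't fix it within a few minutes, choose settings that leave a control heart just below saturation and alternate control and treated fish. Five of each taken together are worth more than a full set that you can't compare.

Before giving up the scope, run the macro on one new treated stack and look at the mask over the image. I'd expect something near your usual 30%, while the old afternoon masks will probably spill into yolk and skin. If it's still high with matched settings, look for bright debris being counted, and check with a cardiomyocyte nuclear count before calling it recovery.

Keep the afternoon stacks but exclude them from the volume analysis, since adjusting their threshold won't make them reliably comparable. If time runs out, fix some fish from both groups today to preserve the time point, and image them together later, comparing them only with each other.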